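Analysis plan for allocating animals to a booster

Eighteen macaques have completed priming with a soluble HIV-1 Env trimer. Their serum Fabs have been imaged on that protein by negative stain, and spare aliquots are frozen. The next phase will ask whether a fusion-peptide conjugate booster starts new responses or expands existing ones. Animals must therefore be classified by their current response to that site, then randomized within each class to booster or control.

Allocation will wait until every baseline sample has been mapped on a second trimer. The priming protein can leave existing gp41 antibodies undetected, which would misclassify animals and credit the booster with starting responses it merely expanded.

We will select a stable, native-like relative that the animals never received, requiring a conserved fusion peptide and serum binding in ELISA. Each trimer (15 µg) will be incubated separately overnight with 0.5–1 mg Fab, purified by size exclusion and imaged to similar particle counts. Epitopes and disassembly will be recorded for each complex.

An animal will enter the existing-response class if either map shows fusion-peptide binding. The matched map will remain in the analysis because the relative may miss strain-specific antibodies. Animals negative on both will be checked by epitope-mutant binding assays and, if still negative, classed as "not detected." Post-boost samples will be read with the same pair.

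Evidence for this approach is limited and supplies no general miss rate, so we will report how many classifications the second probe changes.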